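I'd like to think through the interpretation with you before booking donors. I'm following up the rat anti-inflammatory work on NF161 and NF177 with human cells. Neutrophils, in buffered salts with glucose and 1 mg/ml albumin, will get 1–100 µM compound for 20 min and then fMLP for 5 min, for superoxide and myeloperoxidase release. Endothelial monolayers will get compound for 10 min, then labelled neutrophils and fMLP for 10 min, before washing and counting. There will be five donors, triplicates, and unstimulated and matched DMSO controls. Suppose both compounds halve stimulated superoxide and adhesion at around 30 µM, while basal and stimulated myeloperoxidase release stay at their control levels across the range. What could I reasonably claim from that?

The first alternative to consider is cell death, since dead neutrophils would neither make superoxide nor adhere normally. Explaining a halving would require roughly half the cells to be disabled within 25 minutes at 30 µM. Lysis on that scale should raise basal myeloperoxidase release, while general poisoning should reduce stimulated release. Neither changes even at 100 µM, making neutrophil toxicity unlikely. Myeloperoxidase says nothing about the endothelium, but exposure there lasts only 20 minutes, and the neutrophil effect already offers an explanation for reduced adhesion. Inspecting the washed monolayers would reveal any substantial loss.

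The second question is whether myeloperoxidase release has room to fall. Without priming or cytochalasin B, fMLP releases relatively little from azurophil granules. The unstimulated controls will show the size of that response, and a clear rise over basal is needed to call degranulation spared. A small response would weaken that particular claim, while leaving the evidence against lysis and the other two findings intact.

The reasonable claim is that both compounds inhibit fMLP-stimulated superoxide output and adhesion of human neutrophils, halving each at about 30 µM, without detectably affecting myeloperoxidase release up to 100 µM. This supports selective inhibition of some neutrophil functions rather than cytotoxicity or blanket blockade of the fMLP receptor. It does not identify a molecular target or assign the adhesion effect to the endothelium, since both cell types encounter compound. The results would be consistent with the rat anti-inflammatory activity, although explaining it would require comparable free concentrations in vivo.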